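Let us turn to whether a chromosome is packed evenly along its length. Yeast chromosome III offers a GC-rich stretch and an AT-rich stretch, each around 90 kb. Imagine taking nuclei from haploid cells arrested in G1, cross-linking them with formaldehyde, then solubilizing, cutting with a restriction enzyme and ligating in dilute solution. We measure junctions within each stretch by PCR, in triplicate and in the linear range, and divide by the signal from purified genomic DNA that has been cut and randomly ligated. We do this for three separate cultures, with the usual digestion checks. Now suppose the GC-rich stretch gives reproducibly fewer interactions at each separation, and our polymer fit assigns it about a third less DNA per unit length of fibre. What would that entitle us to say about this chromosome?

Formaldehyde captures segments that touch, and ligation turns those contacts into junctions we can count. Dividing by the randomly ligated control removes differences in primer efficiency. At a given separation in kilobases, a more extended fibre holds sites farther apart and yields fewer junctions.

We might ask whether GC-rich chromatin simply cross-links less well. To mimic a third less DNA per unit length, capture would have to fall roughly two- to threefold, depending on the polymer model. Yet formaldehyde links chromatin largely through proteins, both stretches are wrapped on the same histones in the same nuclei, and their GC contents differ by only several percentage points. Such a large chemical bias is implausible, and our digestion checks guard against unequal cutting.

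We are therefore entitled to say that chromosome III is unevenly packed in G1, with the GC-rich stretch more extended than the AT-rich one. The figure of a third is a model-based estimate averaged over many cells, and it does not establish that base composition itself causes the difference.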